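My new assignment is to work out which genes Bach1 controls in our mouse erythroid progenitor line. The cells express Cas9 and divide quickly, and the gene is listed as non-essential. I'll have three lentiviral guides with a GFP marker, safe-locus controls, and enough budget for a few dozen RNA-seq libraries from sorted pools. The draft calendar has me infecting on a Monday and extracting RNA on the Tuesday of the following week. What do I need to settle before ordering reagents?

The date matters most. That Tuesday is day 8, and although waiting feels like a way to get a cleaner knockout, I could lose the targets I'm after. Gata3 is the warning: in Hoxb8-FL mouse progenitor pools, its signature is there on days 3–5 and disappears from day 7. A non-essential label doesn't protect me from that.

So I'll sort on the first Friday, day 4. Much sooner and Bach1 protein might still be around.

I can't assume Bach1 fades too, especially as labs disagree in what they see. I'll keep part of each culture until Tuesday, run controls on both days, and deep-sequence the cut sites. If signal and frameshifts drop together, I'll suspect that functional cells are taking over. If signal drops alone, compensation is possible, but I'd need a blot showing protein loss before arguing it. Two flat profiles would also send me to the blot.

Friday becomes the main harvest. Tuesday gets used in future runs only if its response is just as strong.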